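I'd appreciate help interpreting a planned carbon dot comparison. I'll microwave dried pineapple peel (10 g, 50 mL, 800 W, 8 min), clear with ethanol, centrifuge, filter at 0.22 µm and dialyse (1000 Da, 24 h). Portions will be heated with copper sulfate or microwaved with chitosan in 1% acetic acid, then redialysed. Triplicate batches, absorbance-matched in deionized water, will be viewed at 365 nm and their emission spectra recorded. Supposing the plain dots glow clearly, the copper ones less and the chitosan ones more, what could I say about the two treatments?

The absorbance matching is what makes this comparison informative. If the samples are matched at the excitation wavelength, each absorbs about the same number of photons, so differences in integrated emission reflect how efficiently the preparations emit. Losing material during the second dialysis would not, by itself, make one look dimmer. Keep the absorbance at 365 nm around 0.1 or below for the spectra, and use identical instrument settings.

Could the water contribute to the glow? Deionized water has essentially no fluorescence at this excitation. A fluorometer will show its weak, narrow Raman band near 417 nm, but that is tiny beside emission you can clearly see by eye. All three samples also share the same water, so its background could not make one dimmer and another brighter. Routine blank subtraction takes care of it.

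If the order holds across your three batches, you can say that the copper treatment quenches the fluorescence and the chitosan treatment enhances it, giving apparent quantum yields in the order chitosan-treated, plain, then copper-treated. Divide each treated sample's integrated emission by that of the plain portion from the same batch, and report the mean ratio, its spread and any shift in the peak. Use the spectra for these numbers, since the eye's sensitivity varies with colour.

Both directions make chemical sense. Cu(II) binds surface carboxyl and hydroxyl groups and opens nonradiative routes, including electron transfer. Chitosan supplies amino groups that can passivate surface traps or form new nitrogen-containing emitters on heating. Those are plausible explanations, which intensity alone does not distinguish. Your finding would be that, under these preparation conditions, copper treatment gives a less efficient emitter and chitosan treatment a more efficient one.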